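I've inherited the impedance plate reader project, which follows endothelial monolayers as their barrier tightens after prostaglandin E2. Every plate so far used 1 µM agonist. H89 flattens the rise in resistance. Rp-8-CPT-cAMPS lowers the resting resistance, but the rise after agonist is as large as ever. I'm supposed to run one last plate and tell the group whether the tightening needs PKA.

Another identical plate won't settle it. I'd normally trust the more selective drug, but it has to compete with cAMP, which this agonist can raise. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP level that half-activates PKA. Enough antagonist for a quiet monolayer could be far too little for a stimulated one. H89 binds at the ATP site and avoids that contest.

So my wells should go to an agonist series of 1,000, 300, 100 and 30 nM, extending beyond a threefold cut in case we're at saturation. Each dose gets vehicle or our usual antagonist concentration, with unstimulated wells for both. I'll look for a smaller rise above the matching baseline wherever vehicle wells still respond clearly.

I'm borrowing this reasoning from limited T cell pharmacology, so it needs checking here. A biosensor should show whether PKA turns on before tightening and escapes the antagonist at 1 µM. I also want Ht31, which disrupts PKA anchoring, alongside its inactive control. Until those agree, I'll report every dose and call the question open.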